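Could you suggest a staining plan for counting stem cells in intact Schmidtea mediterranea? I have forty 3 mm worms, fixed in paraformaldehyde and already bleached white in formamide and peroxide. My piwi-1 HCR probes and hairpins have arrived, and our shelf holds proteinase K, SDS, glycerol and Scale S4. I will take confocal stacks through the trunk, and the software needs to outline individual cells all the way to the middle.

Although your worms are already white, incubate them in the depigmentation solution DEEP-Clear S1 for 30 minutes at 37°C. It markedly improves both interior labeling and the brightness of each cell. Skip proteinase K, which mainly helps penetration and adds nothing to S1.

Rinse, prehybridize and hybridize at 37°C. Then give four 30-minute probe washes at room temperature, for roughly triple the signal of 37°C washes. After amplification, mount in 80% glycerol, because Scale S4 abolishes HCR fluorescence.

This advice rests on limited evidence, so inspect single deep planes and include irradiated worms to check specificity.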